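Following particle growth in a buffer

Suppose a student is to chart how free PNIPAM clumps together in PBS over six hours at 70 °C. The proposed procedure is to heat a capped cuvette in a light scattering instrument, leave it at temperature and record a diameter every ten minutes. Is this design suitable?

Long holds mislead when the goal is the size reached just after heating, because free PNIPAM in PBS at 70 °C keeps aggregating for hours, up to micrometre dimensions. That goal calls for a direct jump and a prompt reading.

Here the growth itself is being measured, so the design is right. Keep concentration and heating rate the same between runs, since both affect hot size, and report them with the medium. Hold for the full six hours and plot every diameter against time since heating.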